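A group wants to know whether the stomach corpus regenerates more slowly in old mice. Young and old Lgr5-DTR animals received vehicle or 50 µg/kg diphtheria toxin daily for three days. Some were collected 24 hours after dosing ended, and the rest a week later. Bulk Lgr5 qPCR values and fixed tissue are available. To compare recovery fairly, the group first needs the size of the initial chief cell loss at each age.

Write bulk signal as S ≈ N × t, where N counts expressing cells and t is transcripts per cell. Relative to vehicle,

S/S₀ ≈ (N/N₀) × (t/t₀).

This tracks killing only if expression per cell stays fixed and no new cells begin expressing. However, chief cell loss raises Rspo3, which apparently induces Lgr5 in surviving gland and isthmus cells. Both conditions then fail, and S/S₀ can stay near one after almost total ablation. Counting cells by in situ hybridization inherits the same problem.

We therefore need an independent count. Stain for gastric intrinsic factor (GIF), and let C be positive cells per vertically sectioned gland in matched corpus regions. For each mouse,

Depletion = 1 − C/C₀,

where C₀ is the age-matched vehicle mean. Tally cells that costain with GSII separately, since they may be regenerating, and verify loss histologically. Compare later GIF counts once both ages show similar, near-complete depletion at 24 hours.

Support for this compensation is limited and varies between laboratories, so check Lgr5 against GIF at both harvests in each age group.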